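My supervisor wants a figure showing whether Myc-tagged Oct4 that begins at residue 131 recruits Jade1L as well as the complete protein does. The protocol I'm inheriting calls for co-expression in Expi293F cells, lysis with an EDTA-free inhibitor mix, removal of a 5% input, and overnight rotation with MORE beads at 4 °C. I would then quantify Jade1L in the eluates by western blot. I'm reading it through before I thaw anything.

The input comes out before the overnight rotation, so nothing records what survives until morning. That matters for this very construct, which appears to be selectively degraded in Expi293F lysate on DNA beads. The ordinary inhibitor mix may leave me with a faint Jade1L band that says nothing about binding.

I'm writing MG-132 into the protocol, since it appears to keep the truncation intact. The dose is 20 µg/mL, or 20 µL of 10 mg/mL DMSO stock per 10 mL, alongside the existing mix. It goes into every lysate ahead of the beads, and into the buffers for dilution and binding. Four hours in 100 mM KCl is workable for this pair, so I'll also drop the overnight step.

I need to add an identically treated Jade1L-only sample, because Jade1L sticks weakly to MORE beads unaided. Complete Oct4 also depresses Jade1L levels, which MG-132 in the lysate won't undo. For the figure, I'll plot bound-to-input Jade1L ratios with the control's ratio subtracted, using unsaturated reactions with similar Myc recovery, and show the Myc blot underneath.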